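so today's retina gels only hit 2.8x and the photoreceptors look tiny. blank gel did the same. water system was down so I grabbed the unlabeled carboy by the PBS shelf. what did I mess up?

Most likely that carboy held PBS or another dilute buffer, and your gels are fine. Salt screens the charges that make the gel swell, so even a little limits expansion. The blank doing the same clears the retina and its denaturation, and the photoreceptors look tiny simply because they are underexpanded.

Get some known deionized water from a neighboring lab, or use sealed bottles of distilled water. Move the blank into at least 100 mL in a clean dish, change it every 30 minutes for three or four rounds, and measure it each time. If salt was the problem, you should see growth within the first hour. Treat the retina gels the same way until the diameter stops changing, overnight if needed. They should reach your usual factor, about 4x or a little more for standard U-ExM.

If there is a conductivity meter handy, it will identify the problem in a minute. Good deionized water reads a few µS/cm or less, tap water usually reads in the hundreds, and 1x PBS is around 15,000. Tap water can be slower to wash out because calcium and magnesium bind the gel, so allow extra changes.

If the blank stays near 2.8x in good water, suspect the gel mix. Poor sodium acrylate is the first candidate, especially if the stock was cloudy or strongly yellow, followed by too much bisacrylamide or a pipetting error. Washing won't fix those, so make fresh monomer solution and check that a blank expands fully before committing more retina. The existing gels may still serve for coarse localization if you scale them by their measured factor.

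After a successful rescue, remeasure each gel just before imaging and keep it in the same clean water, since any stray buffer will shrink it again. Anything you already imaged today needs to keep its 2.8x scaling. And put a warning label on that carboy before it catches someone else.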